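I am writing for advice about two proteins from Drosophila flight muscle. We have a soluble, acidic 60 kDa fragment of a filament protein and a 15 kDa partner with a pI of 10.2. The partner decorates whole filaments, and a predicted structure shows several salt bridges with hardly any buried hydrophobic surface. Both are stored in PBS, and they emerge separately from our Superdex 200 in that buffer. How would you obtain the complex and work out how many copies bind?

Dialyze both proteins into 20 mM HEPES, pH 7.2, with only 5 mM NaCl, and use the same solution for mixing and for the column. A filament offers many neighboring sites, whereas your fragment probably offers a weak electrostatic contact that salt screens as the column draws the partners apart. Do not compromise at 50 mM to keep the resin from binding protein. Contacts like this can be mostly gone by 10 mM.

Keep stray ions out. If undialyzed stock makes up even 3% of your sample, you will nearly double its salt. Leave phosphate behind too. Ionic strength is I = ½Σcz², summing each ion's concentration times its squared charge, and 20 mM phosphate gives more than 40 mM, against about 7 mM for this HEPES.

Combine roughly two moles of the small partner per mole of fragment and give them five minutes on ice. Check for precipitate before loading. If either protein needs salt to stay soluble, this plan will not suit it.

Run each protein separately as well as the mixture, and put the fractions on SDS-PAGE. You want to see the small partner appear in the fragment's fractions only when they are mixed. Unbound partner may never emerge, which is acceptable but is no evidence of binding. Wash it off with high salt and re-equilibrate completely between runs.

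Next, work up through 10, 20, 50 and 150 mM NaCl. My starting value has limited support, and this will locate your actual limit.

Finally, check without a column, since proteins can associate indiscriminately in so little salt. Use native mass spectrometry at around 5 mM ammonium acetate, because 20 mM could remove most of the complex. Take the copy number from the masses instead of assuming full occupancy. Compare normal and charge-neutralized proteins by microscale thermophoresis in running buffer plus 0.05% Tween 20. Even if everything agrees, the idea that avidity sustains this contact in muscle will still need testing.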